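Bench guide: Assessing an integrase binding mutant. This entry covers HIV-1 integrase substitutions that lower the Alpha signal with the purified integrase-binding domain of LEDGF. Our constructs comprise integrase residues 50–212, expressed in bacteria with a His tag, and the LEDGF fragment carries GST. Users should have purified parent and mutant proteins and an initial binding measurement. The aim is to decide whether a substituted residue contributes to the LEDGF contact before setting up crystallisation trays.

Some integrase mutants lose two partners at once. In the C-terminal domain, K264A/K266A and R269A/K273A weaken both RNA and INI1/SMARCB1 binding, so both must be measured before interpreting a maturation defect. The constructs here end at residue 212 and lack that domain altogether. The question also concerns only a contact between two purified proteins. Proceed with the ordinary checks, without adding INI1 or TAR assays.

1. Run both integrase preparations on a gel and measure their concentrations. Degradation or unequal input can produce an apparent loss of binding. Make sure that any solubility substitutions are present in both.

2. Compare their melting curves or circular dichroism spectra. A residue that holds the fold together can affect binding without being part of the interface.

3. Check dimer formation by size-exclusion chromatography. The LEDGF pocket lies between two catalytic core subunits, so breaking the dimer also destroys the site. Do not use strand transfer as a quality test, because the isolated core does not support the normal reaction.

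4. Cross-titrate the parent protein and LEDGF fragment, then choose concentrations below the signal peak. Excess protein overloads Alpha beads and can lower the reading.

5. Measure parent and mutant together, using GST alone for background. Calculate (mutant − background)/(parent − background), and repeat with independent preparations to distinguish a defect from batch variation.

6. Confirm the difference by pull-down or calorimetry. A second format guards against effects peculiar to the beads or tags.

When a folded, dimeric mutant binds poorly in both formats, accept the usual reading that the residue contributes to LEDGF binding, and move on to crystallisation.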